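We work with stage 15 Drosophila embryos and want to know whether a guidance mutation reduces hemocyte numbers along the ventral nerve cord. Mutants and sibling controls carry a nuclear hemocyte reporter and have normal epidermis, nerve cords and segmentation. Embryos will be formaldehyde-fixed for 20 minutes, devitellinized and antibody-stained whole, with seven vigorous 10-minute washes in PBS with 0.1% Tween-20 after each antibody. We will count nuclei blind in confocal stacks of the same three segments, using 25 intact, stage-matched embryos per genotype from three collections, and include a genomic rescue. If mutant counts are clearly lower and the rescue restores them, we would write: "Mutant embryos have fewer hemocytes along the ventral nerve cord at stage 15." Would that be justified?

Your sentence would fail if mutants could yield fewer counted nuclei without having had fewer hemocytes in that region, so the handling is the first thing to consider. Hemocytes are loosely attached, and fourteen vigorous washes could strip them from an exposed, dissected preparation. In your embryos, however, they are cross-linked in place beneath the epidermis. Devitellinization removes the envelope outside that layer, and you are scoring intact embryos with normal epidermis, so the cells have no plausible route out.

That same covering could hinder antibodies, but the cuticle becomes a serious barrier later than stage 15. The ventral hemocytes also lie close to the surface, within easy confocal reach, and normal epidermis and nerve cords give no basis for a difference in access between genotypes.

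Clustering is plausible in a guidance mutant and would make cell outlines hard to count, but nuclei can be separated through a stack. The mutation might also alter reporter brightness. However, you are counting antibody-stained nuclei, so a modest change would have little effect. The reporter would have to become practically undetectable in a subset of cells, which is a change in expression or identity that a guidance defect does not itself predict.

A general developmental delay or a differently sized sampling region could also lower the count. Stage matching, normal segmentation and use of the same three segments address both. Blind scoring of 25 embryos per genotype across three collections guards against observer bias and an odd batch, while sibling controls and rescue tie the difference to the gene.

Finally, the missing cells could be elsewhere in the embryo, have died or never have been produced. Those alternatives would matter for a claim about mechanism or total hemocyte number, but your sentence states only how many are in one place at one stage, and it holds under any of them.

So yes, clearly lower counts restored by the rescue would justify the sentence as written. Go ahead as planned.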